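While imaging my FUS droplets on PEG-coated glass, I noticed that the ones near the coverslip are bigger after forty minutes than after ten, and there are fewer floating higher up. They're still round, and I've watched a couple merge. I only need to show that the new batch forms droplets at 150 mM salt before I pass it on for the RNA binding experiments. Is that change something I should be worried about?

No, that is normal behaviour for liquid FUS droplets. They are denser than the buffer, so they sink, which leaves fewer floating higher up. They grow as they meet and fuse near the coverslip, and small ones can also lose material to larger ones. Staying round and merging is just what you want to see, and it suggests your PEG coating is doing its job.

If this was at 150 mM final salt, counting whatever came in with the protein stock, you have shown what you need and can pass the batch on. I would send a short record with it:

- Save a representative image with a scale bar, plus a movie of a merger if you caught one.
- Note the protein concentration, buffer, pH, temperature and any crowder or tag cleavage step, so the next person can reproduce the result.
- Give the time after mixing and the imaging height, since both affect apparent size and number. Any comparison with another batch should match these.
- Include the A260/A280 ratio if you have it. Around 0.6 is typical of clean protein, while a value approaching 1 suggests copurified nucleic acid, which matters for RNA binding.

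FUS droplets can stiffen over hours, so hand over frozen aliquots of the stock and suggest making droplets fresh for each experiment.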